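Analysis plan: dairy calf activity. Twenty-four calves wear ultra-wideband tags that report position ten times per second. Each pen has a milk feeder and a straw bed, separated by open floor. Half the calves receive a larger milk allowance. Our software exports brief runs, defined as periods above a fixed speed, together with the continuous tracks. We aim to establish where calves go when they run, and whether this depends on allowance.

We will assign locations using each run plus about one second of track on either side. Calves accelerate before crossing the speed cutoff and keep moving after dropping below it, so a feeder-to-bed trip could otherwise register as activity at the feeder. Each run will be labeled feeder, bed, both or neither, once with and once without the margins. We will check the margin against when speed returns to baseline, and report the allowance comparison under both labelings. Run counts, speeds and durations will come from the original boundaries.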